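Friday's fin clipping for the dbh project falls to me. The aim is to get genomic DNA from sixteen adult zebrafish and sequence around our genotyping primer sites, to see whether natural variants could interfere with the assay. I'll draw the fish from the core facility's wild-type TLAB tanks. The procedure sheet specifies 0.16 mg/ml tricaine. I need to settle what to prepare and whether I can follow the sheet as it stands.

The project name makes me pause over the dose, so I should think about which animals need special treatment. They are adults with two mutant copies of dbh. For one allele on TLAB, such fish often die after a clip at 0.16 mg/ml and come through at 0.08 mg/ml, although that is more bench experience than tested fact. If I had known homozygotes, I would use the lower concentration. If I had untyped offspring of a carrier incross, I would try it from the outset and follow survival by genotype.

My sixteen are ordinary wild types. I'm sequencing part of their dbh gene, but they don't carry the mutation, and being TLAB is no reason in itself to alter the anesthetic. A weaker bath would offer them no known benefit and might leave them too lightly anesthetized.

I'll set out sixteen tubes and sixteen recovery tanks, check each fish for a touch response before cutting, and watch it wake up. I'm following the sheet at 0.16 mg/ml.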